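Dear student,

A geneticist would naturally assume that a site missing from two maps of a protein's DNA binding is unoccupied. Yet maps made by antibody capture tend to miss the same occupied sites, possibly because neighbouring machinery obstructs the capture.

An eye specialist may likewise trust a gap seen in many scan slices. But collagen changes light's polarization, and a conventional scanner detects only one component, so intact tissue can look dark throughout. Both people have looked again with the blindness of their first look.

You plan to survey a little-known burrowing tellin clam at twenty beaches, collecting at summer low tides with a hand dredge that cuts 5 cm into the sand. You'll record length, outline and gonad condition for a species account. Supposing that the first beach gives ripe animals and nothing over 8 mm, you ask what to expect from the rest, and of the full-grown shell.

I wouldn't be surprised by 8 mm everywhere, but each beach is another slice from the same scanner. If larger tellins live below the blade, your account will make the species too small. I only suspect this here, because in deep-sea thyasirid clams, hundreds of small specimens, some mature, can give no hint of larger, differently shaped individuals. Whether depth, rarity or patchiness hides those is unknown.

So predict no final size yet. At several beaches, dig wide pits far below dredge depth and sieve each layer separately. Match unfamiliar large shells by DNA. If ample digging finds nothing bigger, your ceiling gains support. Otherwise extend the growth series, or, if you cannot dig, describe full-grown size and form as unconfirmed.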